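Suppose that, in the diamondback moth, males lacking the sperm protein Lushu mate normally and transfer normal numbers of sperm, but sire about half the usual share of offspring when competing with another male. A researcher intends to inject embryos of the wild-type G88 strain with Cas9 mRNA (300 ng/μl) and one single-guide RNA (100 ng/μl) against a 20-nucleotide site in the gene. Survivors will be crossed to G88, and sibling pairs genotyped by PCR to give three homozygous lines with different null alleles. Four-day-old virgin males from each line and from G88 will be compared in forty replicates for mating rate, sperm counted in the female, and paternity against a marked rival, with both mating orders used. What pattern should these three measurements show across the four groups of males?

Lushu is needed for success in sperm competition, but not for mating or sperm transfer, so any true null allele should affect paternity alone.

Could Cas9 cuts elsewhere in the genome distort this pattern? An off-target mutation would have to arise in the germline, survive the cross to G88 and happen to affect male reproduction. Unless closely linked, it would segregate independently of Lushu, so it is very unlikely to become fixed alongside all three separately generated alleles. A stray mutation would show up as one odd line, and could hardly explain a defect shared by all three.

Using both mating orders allows for any first- or second-male advantage, with each mutant compared against G88 in the same position.

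Mating rate and sperm counted in the female should therefore be similar in all four groups. Paternity should be similarly reduced in all three mutant lines, to about half the G88 share overall, with a deficit expected in both orders. If G88 males average 50%, for example, the mutants should average roughly 25%.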